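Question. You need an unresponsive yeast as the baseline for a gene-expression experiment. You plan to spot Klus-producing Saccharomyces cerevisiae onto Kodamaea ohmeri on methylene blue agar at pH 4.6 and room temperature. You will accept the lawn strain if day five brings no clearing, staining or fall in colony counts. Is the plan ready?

Model answer. All three criteria report one consequence, harm. Tests with a common requirement fail together, as when two antibody stains miss a protein present in tissue, possibly because its shape hides it from both.

Here the requirement is death or inhibition, so a living responder could become the baseline. K. ohmeri can pass all three tests yet answer Klus with a late, white, raised halo rich in elongated cells.

The plan therefore needs extending. Spot a toxin-cured derivative alongside, and keep the plates. Timing is uncertain, but reading every two days for two weeks is a reasonable start. Count elongated and normal cells beside both spots and in distant lawn. Reject the baseline strain if elongation rises only beside the producer.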